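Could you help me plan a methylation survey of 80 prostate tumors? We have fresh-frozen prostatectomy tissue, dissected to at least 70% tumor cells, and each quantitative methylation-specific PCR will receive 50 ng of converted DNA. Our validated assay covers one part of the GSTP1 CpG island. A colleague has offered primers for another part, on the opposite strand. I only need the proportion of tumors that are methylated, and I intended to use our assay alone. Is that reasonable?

Your reactions will each contain 50 ng of DNA that is mostly from tumor. At roughly 300 genome copies per nanogram, that is around ten thousand tumor copies on paper, and plenty even after allowing for bisulfite damage.

A second assay on an island can add many detections when DNA is scarce and fragmented, as in urine. There, each region and strand is represented by a handful of tumor templates or none, so two assays miss different patients and their joint yield can approach independence. Your reactions will not run out of templates by chance. Expect the two assays to agree closely, and go ahead with your own.

1. Confirm tumor content on an adjacent section, then extract, quantify and convert all samples by the same protocol.

2. Include methylated DNA, unmethylated DNA and a no-template control on every plate. Add benign prostate tissue to show the background level.

3. Run your GSTP1 assay in duplicate, alongside a reference assay that amplifies converted DNA regardless of methylation.

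4. Set an acceptance limit for the reference signal in advance. Repeat samples that fail it, and report persistent failures as unevaluable. Repeat discordant duplicates as well.

5. Using standard curves, divide each sample's GSTP1 quantity by its reference quantity. Express that ratio as a percentage of the same ratio in the fully methylated control, and apply your validated cutoff.

6. Report positive tumors divided by evaluable tumors, with a 95% Wilson interval, and state which region you measured. No upward adjustment for the unused assay is needed.

An occasional tumor may be methylated unevenly along the island. Your colleague's primers would be useful if you later wanted to map that variation, but one validated assay is enough for this survey.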